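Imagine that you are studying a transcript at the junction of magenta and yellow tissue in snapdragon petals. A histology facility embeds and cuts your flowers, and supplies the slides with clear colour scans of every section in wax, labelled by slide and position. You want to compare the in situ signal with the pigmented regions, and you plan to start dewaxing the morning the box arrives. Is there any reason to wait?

Let's think about when there would be. The magenta and yellow pigments of snapdragon are water-soluble, and yet they can still be visible in a wax section. They can then disappear as you dewax it and carry out the in situ. We have only a little evidence for that sequence, but it is enough to make us look at slides and photograph any colour first. The person at risk is the one who goes from microtome to dewaxing bath with no picture in between.

Now, what comes with your box? You get a clear colour scan of every section, taken in wax and labelled so that you can find that section again. Whatever colour made it through embedding is already on file, in the same cells that you are about to probe. Photographing them yourself would simply duplicate the record.

When the signal has developed, you will open the matching scan and use it as your guide to the pigmented regions. So go ahead and dewax that morning.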